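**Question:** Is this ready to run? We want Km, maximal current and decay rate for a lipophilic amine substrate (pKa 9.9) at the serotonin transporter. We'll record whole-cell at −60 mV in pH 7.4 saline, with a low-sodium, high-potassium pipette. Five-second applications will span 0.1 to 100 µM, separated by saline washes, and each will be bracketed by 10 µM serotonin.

**Best answer:** Most people would ask about rundown, but your bracketing will track it. I'd look harder at treating a membrane-permeable compound as though it were only ever outside. The more of such a compound you apply, the more builds up within, where it can have other effects and from where it can later escape.

For this transporter, internal amine can inhibit, and escaping amine can reactivate. Your pipette solution doesn't prevent either. You risk a bell-shaped curve, an underestimated maximum and a tail that masquerades as slow release. Other labs' findings are inconsistent, so look for these signs in your own traces.

Move the whole experiment, references included, to pH 5.5 with 10 mM MES before starting. Stopping at 6.5 lowers the permeant neutral fraction only eightfold, against about 80-fold at 5.5. Keep the pipette at 7.2, and check that serotonin's Km is near 1.1 µM.

Don't let a well-behaved curve persuade you that the tails are fixed too, because back-diffusion can persist. Measure decay from five to ten times Km, switching straight into 100 µM cocaine at pH 5.5 within 100 ms, and handle serotonin identically. Blocking rebinding can wipe out the whole difference between them, so claim a slower step only if it persists there.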